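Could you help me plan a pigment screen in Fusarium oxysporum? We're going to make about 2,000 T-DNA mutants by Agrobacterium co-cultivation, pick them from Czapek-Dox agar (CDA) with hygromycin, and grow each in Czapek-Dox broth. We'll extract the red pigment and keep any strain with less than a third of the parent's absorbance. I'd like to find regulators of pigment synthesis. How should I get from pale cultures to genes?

Before mapping insertions, find out whether each pale strain can grow properly on its own. Some F. oxysporum mutants picked from CDA after co-cultivation later barely grow on it, or need rich medium, and a well with little mycelium can give little pigment. How much this affects metabolite screens is unknown, so test your own hits.

1. Make bacteria-free, single-spore cultures of each hit and the parent, and raise them on rich medium.
2. Wash the conidia to remove carried-over nutrients and adjust them to 10^7/ml.
3. Prepare potato dextrose agar (PDA), CDA without antibiotics or supplements, and sole-carbon plates. The last contain 0.17% Yeast Nitrogen Base without amino acids or ammonium sulfate, 50 mM KNO3, 1.5% agar and 1% sucrose, glycerol, ethanol, malic acid or citric acid, with the acids at pH 6.0.
4. Spot 2 μl of each suspension, well apart, on every medium. After 7 days at 25°C, compare diameter and appearance with the parent's.

The PDA and CDA pair matters most. If a strain is normal on PDA but poor on CDA, first try adding amino acids, vitamins and nucleobases, pooled and then singly, and replacing nitrate with ammonium. Watch whether pigment returns along with growth, which would point to a nutritional reason for the pale culture. The plate pattern alone does not identify a biosynthetic gene, since peroxisome mutants can share it.

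Poor growth on only certain carbon sources suggests a utilization defect. Poor growth everywhere is a general defect, so express that strain's pigment per unit of biomass before judging it.

Strains that grow normally throughout are unlikely to be auxotrophs. Map those first, and confirm each candidate regulator by complementation or an independent deletion.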